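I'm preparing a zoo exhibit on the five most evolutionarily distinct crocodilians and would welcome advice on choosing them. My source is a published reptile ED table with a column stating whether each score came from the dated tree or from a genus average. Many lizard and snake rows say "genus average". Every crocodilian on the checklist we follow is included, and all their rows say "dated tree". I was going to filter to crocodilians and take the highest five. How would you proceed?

I would do just what you propose. Filter to crocodilians, sort by ED from highest to lowest, and take the first five.

A table like this causes trouble when species with imputed scores compete for places against species scored from the tree. Imputed values can be too high or too low according to how they were assigned, with genus averages tending to be high. Results differ between labs, so you would want to check that by recalculating if you later extended the exhibit to lizards and snakes.

Your source column shows that this competition never occurs among your candidates. All of them have tree-derived scores, and none is missing from the table. The averages entered for lizards and snakes do not feed into the crocodilian values, so there is no reason to build new trees or gather separate divergence evidence.

Keep the published numbers, and cite the table's version and your checklist. If fifth and sixth place are almost tied, look at any reported uncertainty and describe your choices on the signs as being among the most distinct.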